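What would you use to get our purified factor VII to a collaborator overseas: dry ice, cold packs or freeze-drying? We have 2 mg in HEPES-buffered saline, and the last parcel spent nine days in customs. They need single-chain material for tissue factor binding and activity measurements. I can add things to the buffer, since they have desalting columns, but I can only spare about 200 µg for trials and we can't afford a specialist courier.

I'd freeze-dry it, provided a small trial passes. An ordinary dry ice parcel won't last nine days, and cold packs would leave it warm in solution, where traces of VIIa or other proteases can cleave it.

Exchange into 10 mM HEPES or histidine, 50 mM NaCl, pH 6.5 to 7, with 5% trehalose and 0.01% polysorbate 80, at about 0.5 mg/mL. Add 5 to 10 mM benzamidine to suppress cleavage during handling. Freeze small aliquots, dry thoroughly without letting them melt, seal tightly and pack in foil with desiccant.

Try eight 25 µg aliquots first. Keep two frozen, reconstitute two straight after drying, and hold two dried and two liquid at 30 to 37 °C for two weeks. Compare recovery, tissue factor-dependent activity and reducing gels. Intact VII runs near 50 kDa, while cleavage gives bands near 30 and 20 kDa. The gel matters because activation can make a damaged sample look better in an activity assay.

Make the liquid pair in 50% glycerol with 10 mM benzamidine, as your fallback on cold packs if drying fails. Dry ice is only better if someone will replenish it in customs.

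Send two separate parcels, with import paperwork agreed beforehand. Ask your collaborators to reconstitute in water, desalt to remove benzamidine, add 5 mM calcium for binding and repeat the gel.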